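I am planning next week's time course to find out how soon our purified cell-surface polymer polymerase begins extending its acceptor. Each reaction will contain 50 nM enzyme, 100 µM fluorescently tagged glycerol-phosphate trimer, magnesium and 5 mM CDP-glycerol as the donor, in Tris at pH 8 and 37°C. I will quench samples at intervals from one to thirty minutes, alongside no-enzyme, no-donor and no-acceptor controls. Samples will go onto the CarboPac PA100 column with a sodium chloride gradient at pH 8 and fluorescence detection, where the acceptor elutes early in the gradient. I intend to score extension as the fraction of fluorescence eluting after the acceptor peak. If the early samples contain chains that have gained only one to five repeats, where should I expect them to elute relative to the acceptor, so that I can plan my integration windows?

Each glycerol-phosphate repeat adds one phosphodiester, and so one negative charge at pH 8. The glycerol hydroxyls remain uncharged, so the behaviour this column shows with carbohydrates in strong alkali does not apply. In a chloride gradient, a chain with more phosphates should need more salt to leave the resin, and for a trimer even one extra charge is a large proportional increase.

The tag could complicate that order. An aromatic dye can stick to the polymeric resin, and if that interaction dominated retention, adding hydrophilic repeats might bring products off earlier or leave them under the acceptor. Your score would then miss the first additions and suggest a false lag. But your acceptor elutes early, which argues against strong retention by the dye, and every product carries the same tag. There is little hydrophobic retention to lose and considerable electrostatic retention to gain.

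Could later fluorescence appear without extension? CDP-glycerol and released CMP absorb ultraviolet light, but should contribute essentially nothing at the dye's settings, and the no-acceptor control covers that. Tagged impurities will appear in the no-enzyme control, while donor-independent changes to the acceptor will appear in the no-donor control. Salt may alter the dye's brightness somewhat, which would affect the exact fractions more than the time at which new peaks appear. With two thousand acceptors per enzyme, the earliest products may be small beside the starting peak, but that does not change their order.

Expect the products after the acceptor, as a ladder running from one added repeat to five, with the first closest to the acceptor and the spacing probably narrowing as the chains lengthen. I am confident of that direction, although exact retention times depend on your gradient. Keep your planned score, opening the product window where the acceptor peak returns to baseline in the no-enzyme trace and continuing through the end of the gradient. Set the boundaries for individual products from the first sample showing a clear ladder, and run the time course as designed.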